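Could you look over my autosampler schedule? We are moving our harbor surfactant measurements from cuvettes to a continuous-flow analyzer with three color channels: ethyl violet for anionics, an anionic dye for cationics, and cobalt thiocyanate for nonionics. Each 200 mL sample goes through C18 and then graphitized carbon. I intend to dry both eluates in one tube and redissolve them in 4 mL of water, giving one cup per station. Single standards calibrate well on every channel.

Schedule two cups per station, one for each cartridge, and send both through all three channels.

Automation leaves the dye chemistry unchanged. Your cartridges have partly sorted the anionics into the C18 eluate and the cationics into the carbon eluate. A shared tube reunites them, and anionics can then hide most of the cationic signal. Cationics also make cobalt thiocyanate read high. Standards containing one surfactant cannot reveal either effect.

Dry the eluates individually under nitrogen and take each up in a measured 4 mL of water. Give each cartridge type a procedural blank. Have the software subtract that blank, divide by the channel's slope and apply any extra dilution. Only then should it combine the cups, multiplying each concentration by its extract volume, adding the two amounts and dividing by 200 mL.

The size of these interferences is known for only a few model surfactants, so check your own system. Include cationic-spiked replicates of both cups, and carry a mixed saltwater standard through extraction and analysis. Keep sodium sulfate in the ethyl violet reagent.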